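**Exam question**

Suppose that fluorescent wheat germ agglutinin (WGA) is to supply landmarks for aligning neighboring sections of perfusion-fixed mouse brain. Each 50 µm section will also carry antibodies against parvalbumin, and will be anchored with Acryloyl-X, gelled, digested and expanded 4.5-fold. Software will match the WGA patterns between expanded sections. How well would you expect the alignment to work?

**Model answer**

The landmarks are applied before an enzyme treatment and read after it. Such treatments reach beyond their intended targets, and exposed or insecure components go first. Lifting macrophages with warm, prolonged Accutase, for example, reduces their CD11b staining, probably by clipping that surface protein.

The vulnerable component here is WGA, although its weakness is probably a shortage of lysines for Acryloyl-X to grip. Much of it may rinse out after digestion. Alignment could then be unreliable or fail, even with a good parvalbumin image, and the sections might wrongly be blamed.

Neither a brilliant starting stain nor the antibodies' survival predicts how much WGA remains. Not every lab finds the same loss, so test a directly labeled section beside the following method. Begin with biotinylated WGA, wash, and bind acrylamide-modified streptavidin overnight, trying 10–20 µg/mL. This builds the landmarks into the polymer during gelation. Digest, wash away the protease, and add roughly 1 µM biotin-coupled fluorophore overnight. Confirm on two expanded neighbors that the software finds matching landmarks.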